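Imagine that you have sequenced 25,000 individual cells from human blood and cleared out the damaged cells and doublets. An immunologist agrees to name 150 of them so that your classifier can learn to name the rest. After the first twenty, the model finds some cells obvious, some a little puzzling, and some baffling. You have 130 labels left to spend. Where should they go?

Spend them on the baffling ones. Calculate each unlabeled cell's entropy, minus the sum of p log₂ p across its predicted class probabilities. Have the ten highest labeled, retrain, and go around again.

Many of you will prefer the mildly puzzling cells, near the 75th percentile, hoping to dodge artifacts and keep some benefit. With clean data and dependable labels, expect that choice to do worse than drawing from a hat, possibly because you lose both variety and the hardest examples. Handle artifacts through filtering and inspection, and keep choosing from the top.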